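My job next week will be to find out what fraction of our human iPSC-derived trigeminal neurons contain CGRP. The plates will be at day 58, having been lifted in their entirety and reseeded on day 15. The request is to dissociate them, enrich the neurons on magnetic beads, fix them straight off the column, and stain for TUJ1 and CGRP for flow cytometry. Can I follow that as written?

CGRP expression in these placode cultures is sustained only while other cells are kept with the developing neurons. If the placodes are picked away from the flat cells and grown on, it largely disappears. So I need to ask whether my neurons will spend any time growing after purification.

They will not. Everything was carried over on day 15, which means they will have had their neighbors right up to day 58. The beads come in only at harvest, and fixation follows immediately. Separating mature neurons at that point is fine, because I am recording the state they reached in the mixed well.

I will have the fixative ready before I dissociate, run the enrichment, and fix the eluted cells at once. After permeabilizing and staining, I will gate on single TUJ1-positive cells and set the CGRP threshold with a control lacking that antibody. The result will be the CGRP-positive count divided by the TUJ1-positive count. I am going ahead with the bead enrichment as requested.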